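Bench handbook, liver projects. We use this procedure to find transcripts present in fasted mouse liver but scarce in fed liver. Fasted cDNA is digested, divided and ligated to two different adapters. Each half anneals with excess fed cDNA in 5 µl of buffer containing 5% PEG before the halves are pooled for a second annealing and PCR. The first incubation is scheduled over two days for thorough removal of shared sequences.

1. Hybridize the halves separately at 68 °C for about 45 hours to deepen subtraction.
2. Pool without denaturing, which preserves that subtraction.
3. Add 2.5 µl of 55% PEG, reaching 15%. Annealing has nearly stalled, and crowding restarts it so that amplifiable hybrids bearing both adapters can form. Omitting this after more than roughly 18 hours can leave no library. That limit varies, so check new material for product.
4. Hybridize another 24 hours, dilute, fill in the ends and amplify.

Without concentrated PEG, shorten step 1 to 8 hours and accept weaker enrichment.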